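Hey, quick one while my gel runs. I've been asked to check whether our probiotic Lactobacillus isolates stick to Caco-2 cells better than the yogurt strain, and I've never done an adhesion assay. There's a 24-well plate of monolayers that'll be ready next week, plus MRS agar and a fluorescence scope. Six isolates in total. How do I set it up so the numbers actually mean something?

Measure the percentage of added CFU that stays attached. Seven strains in triplicate leaves three wells for cell counts and a sterility check.

1. Switch monolayers to antibiotic-free medium a day ahead.
2. Wash overnight cultures and resuspend in plain DMEM at about 10^8 CFU/ml. Plate each inoculum, since OD misleads across strains.
3. Add 0.5 ml per well for an hour at 37°C.
4. Wash gently three times with PBS and check the monolayers are intact.
5. Lyse with 0.1% Triton X-100 for 10 minutes, after confirming your strains tolerate it.
6. Vortex well, plate serial dilutions on MRS and incubate anaerobically for 48 hours at 37°C.

Seed more plates now, because you need three independent runs. Compare log-transformed percentages against the yogurt strain using Dunnett's test, blocking by run.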